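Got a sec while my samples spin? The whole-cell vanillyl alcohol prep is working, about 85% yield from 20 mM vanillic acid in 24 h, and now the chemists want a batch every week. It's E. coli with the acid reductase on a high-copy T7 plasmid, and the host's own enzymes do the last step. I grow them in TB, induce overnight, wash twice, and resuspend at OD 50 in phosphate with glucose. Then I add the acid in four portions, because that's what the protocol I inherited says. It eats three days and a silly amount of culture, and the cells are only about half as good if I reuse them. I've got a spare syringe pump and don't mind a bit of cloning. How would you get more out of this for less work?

I'd skip the harvest and washes and pump the acid straight into the induced culture. The four portions are probably there to limit acid and vanillin toxicity, which a slow feed does better.

First, check that the strain coexpresses a phosphopantetheinyl transferase such as Sfp. E. coli activates these reductases poorly on its own, so if it's missing, adding it is your best chance of needing far fewer cells.

For a first run:

- Grow 100 mL in autoinduction TB in a 1 L baffled flask, for about 3 h at 37 °C and then overnight at 22 to 25 °C.
- Next morning, add 10 to 20 g/L glucose and shake hard at 28 to 30 °C, since the reductase needs both ATP and NADPH.
- Feed 0.5 M vanillic acid, dissolved with NaOH to about pH 7.5, at 0.2 mL/h. That delivers roughly 20 mM in 20 h.
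- Keep the pH near 7 to 7.5 and top up glucose as needed. Including 100 mM MOPS helps overnight.

Run it beside your usual prep, sample at 2, 6 and 24 h by HPLC or TLC, and compare product per litre of culture grown. If neither acid nor vanillin accumulates, raise the feed towards 30 to 40 mM total. If acid builds up, slow down and check glucose, pH and aeration. If vanillin builds up, slow down and consider coexpressing YahK or Ahr, because the host enzymes aren't keeping pace. Moving the reductase to a medium-copy plasmid is worthwhile if much of it is insoluble or induction stalls growth.

If TB makes the extraction too messy, spin once, resuspend unwashed at OD 20 to 25 in phosphate with glucose, and use the same feed. I'd give up on reuse, but test a pellet frozen at -80 °C, since one large growth might cover a month. Also ask whether the chemists would take a bigger monthly batch, as the dry solid keeps well.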